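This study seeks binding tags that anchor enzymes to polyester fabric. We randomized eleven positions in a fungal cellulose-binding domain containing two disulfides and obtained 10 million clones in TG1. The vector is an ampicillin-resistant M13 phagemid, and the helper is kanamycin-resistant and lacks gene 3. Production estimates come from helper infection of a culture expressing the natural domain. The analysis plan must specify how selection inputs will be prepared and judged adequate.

The production estimate rests entirely on the natural domain. Randomizing a disulfide-bonded fold can create variants that harm the host, and superinfection of such a library can fall short of the parent by several orders of magnitude. Spread of these variants through F pili is one possible cause. Evidence is limited, and the mechanism has not been isolated.

Decision rule. We will measure small-scale superinfection yields for parent, library and mixed cultures. A mixed yield far below that predicted from its parent fraction will indicate suppression of other cells. Good library yields will justify ordinary superinfection. Poor yields will move production into F-negative cells as follows.

Production. DH5alpha cannot be infected, so it will receive helper DNA by transformation and then be made electrocompetent. The library will be expanded in TG1 without helper, extracted as plasmid and electroporated into these producers. We will require 30 million transformants. For T transformants and N equally represented clones, 1 − exp(−T/N) then predicts about 95% retention. Following recovery, cultures will shake overnight at 32°C in non-baffled flasks containing ampicillin at 50 µg/mL and kanamycin at 70 µg/mL.

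Acceptance. Cleared supernatant will be titered on TG1. The target is 10^10 to 10^11 ampicillin-resistant colony-forming units per mL, with kanamycin-resistant units from packaged helper below one thousandth of that. Sequencing of the plasmid and packaged pools will assess diversity loss. Folding and display will need separate assays.

Selection. Average representation is titer × volume / N, so 1 mL should supply 1,000 to 10,000 copies per clone. Fabric will be exposed directly to buffered, blocked supernatant, with PEG precipitation omitted to limit the risk of aggregates.

Later rounds. Eluted phagemids will be recovered by infecting TG1. Their purified DNA will be electroporated into fresh helper-carrying DH5alpha before every further selection, because harmful variants may remain in the pool.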